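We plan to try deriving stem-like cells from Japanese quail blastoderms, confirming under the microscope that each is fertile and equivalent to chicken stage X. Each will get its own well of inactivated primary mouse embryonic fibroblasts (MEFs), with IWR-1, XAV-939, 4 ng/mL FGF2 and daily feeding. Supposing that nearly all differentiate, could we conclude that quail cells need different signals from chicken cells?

Best answer: Most people would ask about embryo stage, but you are checking every one. I would look instead at the living layer underneath, which your conclusion treats as neutral. When a culture depends on a second cell type, failure belongs to the whole combination, and another cell type doing nominally the same job may give a different answer.

Here you would blame the medium for something that the MEFs might explain, and perhaps discard a workable recipe. Chicken cells themselves mostly differentiate on MEFs in this medium, so the same result in quail would show no species difference at all.

For chicken, mouse feeders are not interchangeable: about one embryo in ten gives colonies on MEFs, whereas most do on the STO fibroblast line. Nobody knows why, and a quail preference for STO is only a suspicion. Divide your embryos between the two feeders, keeping both inhibitors and 4 ng/mL FGF2, and count the fraction giving colonies. Include chicken embryos on inactivated STO as a positive control, expecting those cultures to last only several passages.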